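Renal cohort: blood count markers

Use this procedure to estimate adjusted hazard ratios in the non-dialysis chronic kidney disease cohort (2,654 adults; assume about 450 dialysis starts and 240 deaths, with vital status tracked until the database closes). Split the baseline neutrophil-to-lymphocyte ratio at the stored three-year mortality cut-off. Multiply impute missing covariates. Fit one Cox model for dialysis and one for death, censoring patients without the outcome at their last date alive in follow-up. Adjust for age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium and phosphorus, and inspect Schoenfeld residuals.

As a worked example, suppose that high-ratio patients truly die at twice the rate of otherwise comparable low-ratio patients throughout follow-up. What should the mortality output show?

Consider a high-ratio patient moving through the study. Blood is drawn at entry, fixing the group assignment, and from then on that patient faces twice the death rate of a comparable low-ratio patient at every moment. Neutrophil counts will fluctuate with infection and stress, but the doubling is stipulated for the baseline groups throughout follow-up, so this drift cannot dilute it further.

The important transition is the start of dialysis, which about 450 patients undergo and which may change their mortality. If they left observation there, the sickest would be selectively removed, and enough deaths could be lost to distort the estimate. Here, however, the patient remains in the mortality risk set, and a death after dialysis is counted like any other. Dialysis therefore does not compete with death, and any effect it has on survival is already contained in the assumed doubling. A patient who dies first does lose the chance of dialysis, but that concerns the other model, which validly estimates a cause-specific hazard among those still alive.

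The cut-off could add some optimism if it was chosen to best separate these same deaths. That matters most when a weak association is being searched for, whereas this example specifies a real twofold difference at a fixed threshold.

Precision depends mainly on the 240 deaths. With reasonably balanced groups and some information lost to adjustment, the standard error of the log hazard ratio is roughly 0.14 to 0.15.

The mortality output should therefore show an adjusted hazard ratio near 2, corresponding to a coefficient near 0.69, with a rough 95% confidence interval of 1.5 to 2.7 and a p-value typically below 0.001. The Schoenfeld residuals for the ratio should show no systematic trend over time. No competing-risks correction is needed for this result.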